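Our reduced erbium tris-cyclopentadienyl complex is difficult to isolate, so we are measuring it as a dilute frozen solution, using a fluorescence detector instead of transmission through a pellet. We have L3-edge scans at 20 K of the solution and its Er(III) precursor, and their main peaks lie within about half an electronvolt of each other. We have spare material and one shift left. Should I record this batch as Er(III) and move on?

Calling it Er(III) now could write off an intact sample. Here Er(II) is 4f¹¹5d¹, and the diffuse 5d electron lowers the peak by only 0.2–1 eV, whichever detector you use. Fluorescence from a dilute sample tracks absorption, so examine the rising edge.

Prepare a 1:1 mixture and measure all three solutions identically, cold and under vacuum, with an unfocused beam and a simultaneous calibration foil. Normalize, then calculate d²μ/dE² on one grid. Apply to all three the lightest smoothing that makes the precursor's faint shoulder reproducible.

That shoulder gives an extra minimum 2–3 eV below the precursor's peak, separate from the peak's own minimum. It vanishes on reduction. If your sample lacks it while the precursor and mixture show it at comparable noise, report predominantly Er(II). A weakened minimum indicates some Er(III). The mixture matters especially in dilute solution, because if noise hides its dip, absence in your sample proves nothing.

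Compare early and late scans for ingrowth, then expose the sample to air and check that its peak moves to the trivalent position. Keep the conclusion qualitative, since no detection limit is established.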